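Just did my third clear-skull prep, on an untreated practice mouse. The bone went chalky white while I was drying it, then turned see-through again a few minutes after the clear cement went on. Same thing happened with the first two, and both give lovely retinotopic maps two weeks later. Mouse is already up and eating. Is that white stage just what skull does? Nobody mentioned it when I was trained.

Yes, that's just what skull does. As bone dries, air replaces the water in its tiny spaces and scatters light, so it looks chalky. Clear cement fills those spaces and matches the bone's refractive index much better, rather like oil on paper. With two good sets of maps and a mouse that's up and eating, you have no reason to change your technique.

For your next preps, a few habits are useful:

1. Photograph the vessels and mark bregma while the skull is still moist, so you have a reference for later imaging.
2. Keep drying as you do now, since cement bonds poorly to wet bone. A swab or gentle air is enough.
3. Apply a thin, even layer and tease out bubbles before it sets, because those won't clear by themselves.
4. Judge transparency after the cement has cured, as it can keep improving for a while.

Give this mouse the usual postoperative care and image it at two weeks like the others.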